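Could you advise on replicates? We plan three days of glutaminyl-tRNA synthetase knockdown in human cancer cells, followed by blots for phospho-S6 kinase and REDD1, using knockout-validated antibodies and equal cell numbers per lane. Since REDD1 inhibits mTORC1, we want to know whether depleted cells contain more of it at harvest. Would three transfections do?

Antibody specificity is the usual concern, but your knockout validation covers that.

What catches my eye is the single snapshot of something rapidly turned over, since changed removal can disguise changed production. A drug-induced metabolite, for instance, can decline inside cells, possibly because they export it. With your knockdown, REDD1 and phospho-eIF2α can look normal, for unknown reasons, despite a roughly 70% loss of protein synthesis. Claims about translation therefore need metabolic labeling and, if synthesis falls, inhibitor controls of matched depth and duration.

However, that error requires inferring a rate, and you are asking how much REDD1 the cells contain. Translation may well slow, but the blot still answers your question.

Go ahead with three independent transfections as a starting point, each paired with a non-targeting control on the same gel. Quantify within the linear range, and report the REDD1 fold change with its confidence interval.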